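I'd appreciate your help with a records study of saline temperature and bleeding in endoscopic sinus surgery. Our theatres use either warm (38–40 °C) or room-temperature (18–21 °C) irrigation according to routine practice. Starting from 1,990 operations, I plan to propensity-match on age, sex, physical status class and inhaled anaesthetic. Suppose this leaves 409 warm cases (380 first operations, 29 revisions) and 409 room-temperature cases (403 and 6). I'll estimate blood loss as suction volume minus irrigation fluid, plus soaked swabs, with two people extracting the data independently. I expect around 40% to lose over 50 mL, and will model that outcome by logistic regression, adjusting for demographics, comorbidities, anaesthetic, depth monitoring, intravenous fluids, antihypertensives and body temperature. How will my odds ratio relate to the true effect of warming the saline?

My eye goes first to the revisions, since scarred sinuses may bleed more and revision status appears in neither your matching nor your model. They make up 7.1% of the warm group and 1.5% of the other. That is nearly fivefold, but the bias depends on the absolute gap of 5.6 percentage points. If, as a rough guess, 60% of revisions exceed 50 mL against 40% of first operations, the warm group gains about 1.1 percentage points, multiplying the odds ratio by about 1.05. Even if every revision crossed the threshold, the factor would be only about 1.15. That could tip a borderline result, but it would neither hide a substantial benefit nor create one.

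Next I wonder whether routine practice ties temperature to particular surgeons or to more extensive disease. To produce an odds ratio of 0.7 by itself, a factor that adds 20 points of bleeding risk would have to differ in prevalence by roughly 40 points between groups. That requires markedly different operating lists. Nothing you describe shows this, although tabulating temperature by surgeon and procedure extent would reveal it.

I also consider the scale. With an outcome as common as 40%, an odds ratio lies further from 1 than the risk ratio. A fall from 40% to 30%, for example, gives an odds ratio of 0.64 but a risk ratio of 0.75. This misleads only if you report odds as risk.

On balance, I expect your estimate to lie close to the true odds ratio for losing over 50 mL, provided the operating lists are broadly comparable. The revision imbalance should shift it only about 5% against warm saline, so a true 0.60 would appear as roughly 0.63. You can proceed, confirm this by repeating the analysis in the 783 first operations, and give adjusted absolute risks alongside the odds ratio.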